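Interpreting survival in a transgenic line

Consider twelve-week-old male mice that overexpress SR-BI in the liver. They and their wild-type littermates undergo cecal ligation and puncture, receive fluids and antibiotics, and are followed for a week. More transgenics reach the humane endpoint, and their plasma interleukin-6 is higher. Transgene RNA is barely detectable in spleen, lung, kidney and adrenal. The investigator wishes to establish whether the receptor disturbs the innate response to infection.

An organ can be affected by a transgene that it hardly expresses. The mouse adrenal relies on HDL for stored cholesterol, and hepatic SR-BI overexpression can remove nearly all of that reserve at rest, probably through competition for supply. The resulting shortfall in corticosterone can raise mortality and imitate an immune defect. A two-group survival comparison cannot separate these explanations.

Begin with the glands. Collect them from about five mice per group, before surgery and at 24 hours. Stain cryosections with Oil Red O and report 100 × droplet area / cortical area. Use a counterstain to outline the cortex, and run wild-type tissue in every batch to distinguish depletion from failed staining. Plasma HDL cholesterol is no substitute.

Next, measure septic corticosterone in about eight mice per genotype. The reference is the septic wild-type level, because even an insufficient gland can raise its output above baseline.

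The decisive step is to give every genotype, including wild-type, a steroid arm and a vehicle arm. Allow roughly fifteen to twenty mice per arm for a large rescue, and more to test an interaction. Immediately after surgery, inject 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate subcutaneously in 20 mL/kg saline with 3% dimethyl sulfoxide. Continue at half doses daily for four more days. Add a glucocorticoid-only arm to learn whether the mineralocorticoid is needed.

Calculate rescue separately for each genotype as survival with steroids minus survival with vehicle. Steroids can lower control survival, so the genotypes may converge without any transgenic being saved. True improvement suggests an adrenal contribution, provided that the lipid and hormone findings agree, since steroids are also directly anti-inflammatory. Lack of improvement favors other mechanisms.

The evidence is narrow, covering males with early, antibiotic-treated sepsis. Repeat these checks in each line, because partial lipid loss can leave the hormone response intact.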